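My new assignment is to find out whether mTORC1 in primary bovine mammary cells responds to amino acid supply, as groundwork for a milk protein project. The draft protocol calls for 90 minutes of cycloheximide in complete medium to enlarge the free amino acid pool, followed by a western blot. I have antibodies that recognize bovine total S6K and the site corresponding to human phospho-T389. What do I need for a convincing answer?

Most people would run the draft as written and take a stronger phospho-S6K band as a yes. I can't read it that way. For those 90 minutes, no short-lived protein would be replaced, and any that normally restrain mTORC1 would be dwindling while the amino acids accumulated.

The example I have in mind is NPRL2, a GATOR1 subunit. When tagged and strongly overexpressed in human cells, it can decline within about half an hour of cycloheximide. It hasn't been established that this drives activation, and I can't assume that native bovine NPRL2 behaves the same way. Still, losing some inhibitor is a risk here, and avoiding the drug costs very little. My first attempt will go like this.

1. I'll grow replicate wells to similar density and prepare two warm media that differ only in amino acids. Hormones will match, and any serum will be dialyzed.
2. I'll rinse the cells and hold them in the amino acid-free medium for 50 minutes.
3. Half will get the medium containing amino acids for 10 minutes. The rest will get fresh starvation medium, so that handling is equal.
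4. I'll lyse on ice with phosphatase inhibitors and blot with both antibodies.
5. I'll divide phosphorylated by total S6K for each well and compare refed with starved cells.

A reproducible increase would show recovery from starvation. It wouldn't tell the milk project that extra amino acids push well-fed cells higher. If nothing moves, I'll revisit the times, since they are only starting values.

Should we later need cycloheximide for a claim involving NPRL2, I'd first compare drug and vehicle, blotting both forms of S6K and endogenous NPRL2. That band needs validation by knockdown, because commercial antibodies can miss it. Even stable NPRL2 wouldn't exclude another inhibitor, such as REDD1.

The present question needs none of that, so I'm ordering amino acid-free medium and rewriting the protocol around refeeding.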